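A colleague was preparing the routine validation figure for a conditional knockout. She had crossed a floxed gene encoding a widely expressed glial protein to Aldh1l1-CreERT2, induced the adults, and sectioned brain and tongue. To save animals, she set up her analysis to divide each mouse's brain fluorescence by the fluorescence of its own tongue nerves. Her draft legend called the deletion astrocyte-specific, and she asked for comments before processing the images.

Use tamoxifen-treated Cre-negative littermates as the reference, and analyze tongue nerves as a second likely site of deletion. Despite the line's reputation, Aldh1l1 is present in S100-positive Schwann cells of the tongue, and the driver can lower a floxed protein in those nerves. Her denominator will probably shrink in the knockouts, making the brain deletion look weaker than it is.

She should first co-stain tongue for Aldh1l1 and S100. A Cre reporter scored in SOX10-positive nerve cells would show whether the transgene itself is active. She should then trace nerves with an independent marker, subtract background, and compare glial intensity between genotypes with one mean per mouse. Some signal may persist from axons, vessels, unrecombined cells or old protein. If nothing changes, she should verify brain induction and test nerve DNA for recombination before calling the nerves spared.

These checks matter because support for this effect is limited, and its size in healthy tongue is uncertain. The legend should also lose "astrocyte-specific," since attributing a phenotype to astrocytes requires another driver or a local manipulation.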